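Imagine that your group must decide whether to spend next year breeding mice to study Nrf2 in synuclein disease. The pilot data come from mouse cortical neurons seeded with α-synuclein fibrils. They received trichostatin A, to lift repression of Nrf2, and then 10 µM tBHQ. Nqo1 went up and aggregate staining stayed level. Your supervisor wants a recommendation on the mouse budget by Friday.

Hold the decision until you have repeated the pilot with an activator that leaves neurons unstressed. You see, tBHQ can switch on Nrf2 targets and still leave α-synuclein untouched. Its own oxidative stress may erase the benefit, although that remains a hypothesis. You could be cancelling a project over a reagent.

How do you choose a replacement? Compare harm at equal activation. Run 8-hour titrations of CDDO-TFEA at 5, 50 and 250 nM and tBHQ at 1, 10 and 50 µM. Read Srxn1 in astrocytes, whose Nrf2 is available, and pair the doses that induce it equally. Now look at the stress gene Jun in pure neurons, and at their survival after one to two days. Keep an effective dose that disturbs neither. Usually that points to 250 nM CDDO-TFEA.

Give it for 24 hours after 8 hours of 1 µM trichostatin A, alongside single-drug and Nrf2-knockout controls. Expect roughly half the aggregate staining. Base Friday's plan on getting that answer, remembering that success in culture still needs validation in animals.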